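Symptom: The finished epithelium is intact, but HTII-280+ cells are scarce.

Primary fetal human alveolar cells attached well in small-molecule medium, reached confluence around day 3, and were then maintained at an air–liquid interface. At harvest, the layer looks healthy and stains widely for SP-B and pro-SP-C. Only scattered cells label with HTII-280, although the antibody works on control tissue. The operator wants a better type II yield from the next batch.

Likely cause: The apical medium came off too soon. Confluence marks the formation of a type I-like sheet, while type II cells accumulate later and favor submerged conditions. Widespread surfactant staining is no reassurance, since immature cells express those proteins alongside type I markers.

Remedy: Keep the next batch covered with medium until day 14. Then expose it to air for one to two weeks to mature the established population. If pressed for time, allow one week submerged and one week lifted. Retain the small-molecule medium throughout, changing it every two to three days, because cells can turn spindle-shaped in standard medium even when submerged.

Verification: The schedule has not been widely validated. Fix submerged samples on days 3, 7, 14, and 21, and express HTII-280+ counts both per area and as a percentage of nuclei. Lift future batches where the percentage levels off. Expect around one cell in ten, with a decline if submersion continues through the third week. Include early-lifted and never-lifted controls harvested at the same age.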